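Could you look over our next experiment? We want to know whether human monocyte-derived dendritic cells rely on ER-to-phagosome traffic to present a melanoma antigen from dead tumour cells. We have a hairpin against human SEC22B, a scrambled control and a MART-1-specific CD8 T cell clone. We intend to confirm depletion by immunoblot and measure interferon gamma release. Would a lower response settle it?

Not by itself. In GM-CSF-grown mouse marrow dendritic cells, one Sec22b hairpin nearly erases peripheral staining for IRAP and syntaxin 6, both storage endosome markers, leaving TAP and LAMP normal. IRAP knockout alone accelerates phagosome maturation and reduces cross-presentation. The staining loss isn't established for human cells or your hairpin, so check yours.

Stain each marker together with SEC22B in both groups, using matched, unsaturated confocal settings. Plot marker against SEC22B cell by cell. If well-depleted cells keep both, your interpretation is reasonable on this count. If they lose them, seek separate evidence before naming ER traffic.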